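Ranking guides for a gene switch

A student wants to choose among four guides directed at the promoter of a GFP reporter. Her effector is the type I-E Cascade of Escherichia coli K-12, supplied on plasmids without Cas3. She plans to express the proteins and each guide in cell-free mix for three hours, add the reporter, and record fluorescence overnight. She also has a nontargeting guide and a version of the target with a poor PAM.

Delaying the reporter is a concern with type III-A Csm complexes, which target RNA and can lose all visible repression when expressed in advance. Those screens should begin with every plasmid added together. This student, however, is using Cascade, which blocks transcription by staying bound to DNA and represses more strongly when given time to assemble. She should keep her three-hour incubation. After subtracting a mix-only blank, she divides each endpoint by the nontargeting value and ranks the guides, using the poor-PAM control to see how far weak targets are also silenced.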